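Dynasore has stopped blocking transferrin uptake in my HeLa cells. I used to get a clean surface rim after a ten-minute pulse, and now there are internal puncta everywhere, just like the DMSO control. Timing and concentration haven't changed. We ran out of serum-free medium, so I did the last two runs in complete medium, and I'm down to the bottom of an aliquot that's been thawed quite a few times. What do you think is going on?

The complete medium is the likeliest culprit, because dynasore binds serum proteins and loses much of its activity. The repeatedly thawed aliquot comes second, as DMSO absorbs water and the compound can precipitate or deteriorate.

Plain DMEM, or HBSS with calcium, magnesium and glucose, will do as your serum-free medium. Leave out BSA, which also binds the drug. Rinse twice, starve for 30 minutes, then pretreat with fresh dynasore for 30 minutes at 37°C, typically at 80 µM. Keep it present throughout the transferrin pulse, since the block reverses quickly, then wash ice-cold and fix promptly.

To identify the cause in one run, test old and fresh stock, each with and without serum, alongside matching DMSO controls. If both work only without serum, it was the medium. If the old stock also fails without serum while the fresh one works, that aliquot has gone off. Either way, freeze the new stock in single-use portions, protected from light.

If even fresh drug fails without serum, try Dyngo-4a at about 30 µM, also serum-free, or dominant-negative dynamin K44A. A coverslip labelled and kept on ice makes a handy reference for what a complete block should look like.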